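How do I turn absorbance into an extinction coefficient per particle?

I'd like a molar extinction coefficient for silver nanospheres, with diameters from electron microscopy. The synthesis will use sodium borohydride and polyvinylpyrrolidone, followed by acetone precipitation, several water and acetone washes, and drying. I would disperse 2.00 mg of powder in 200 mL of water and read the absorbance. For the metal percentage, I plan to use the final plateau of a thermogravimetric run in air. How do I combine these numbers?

Replace the plateau with a direct silver measurement before combining anything. Silver particles made and washed as you describe carry sodium borate into the dry powder. Heating removes the salt's water and leaves the rest beside the metal, so even a flat plateau is only an upper limit on silver. You would count too many particles and get a coefficient that is too small.

Begin with X-ray diffraction on the powder. Cu Kα radiation, 4–90° 2θ, 0.02° steps and a 3.35 s counting time will serve. Silver has no peak before about 38°, so compare anything earlier with the reference patterns of tincalconite and borax, both sodium borates.

If either is present, the first thing to try is ultrafiltration with water alone. Complete removal isn't assured, so dry the product and scan again. Watch for particle loss and especially aggregation, which changes the spectrum you want to measure.

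Next comes the essential measurement, which you need even after a clean scan because diffraction misses polymer and noncrystalline salt. Digest a weighed portion of the final powder in nitric acid, dilute to a known volume, and determine silver by plasma emission or atomic absorption spectroscopy. The silver fraction f is the concentration times that volume, divided by the portion's mass.

Now do the conversion:

1. Your powder concentration is 0.0100 g/L, so the silver concentration is 0.0100 × f g/L.
2. The mean silver mass per particle is m = ρπ⟨d³⟩/6, where ρ is 10.49 g/cm³ and ⟨d³⟩ is the mean cubed core diameter in cm³.
3. The molar particle concentration is c = 0.0100 × f/(mN), where N is Avogadro's constant.
4. The coefficient is ε = A/(cl), for absorbance A and path length l in centimeters.

Take the spectrum and diameters from the same final batch, and report ε using the assayed f.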